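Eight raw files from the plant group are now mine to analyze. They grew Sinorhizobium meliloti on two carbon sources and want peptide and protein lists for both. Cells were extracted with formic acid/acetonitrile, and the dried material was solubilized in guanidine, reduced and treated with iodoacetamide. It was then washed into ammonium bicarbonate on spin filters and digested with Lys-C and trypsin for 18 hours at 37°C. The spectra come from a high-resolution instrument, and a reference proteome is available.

Most people would load an ordinary tryptic search with two missed cleavages, and I think that is right for these files. The setting assumes that the enzymes nearly finished their work, so I only need to ask whether they had the chance.

The assumption breaks down when an extract like this gets just a few hot minutes with trypsin while still in guanidine. Long, incompletely cut peptides can then predominate, and a narrow search silently omits them. For that preparation I would start at five and compare limits. These proteins, however, spent 18 hours with two enzymes at 37°C after the guanidine had been washed away. That is a thorough digest, and the extraction solvent alone gives me no reason to treat it differently.

I will proceed in the routine way. During my normal look at run quality, I will view the masses of all fragmented precursors, using M = z × (m/z − 1.0073). I expect most to sit under 3,000 Da. This takes moments and would reveal a failed digestion independently of any search settings.

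Then I will load the reference proteome with common contaminants and decoys. I will select trypsin specificity, allow two missed cleavages, and keep our usual mass tolerances and peptide mass, length and charge ranges. Carbamidomethylation of cysteine will be fixed because they used iodoacetamide, and methionine oxidation will be variable.

All eight files will get identical parameters. I will filter peptides and proteins to a 1% false discovery rate, check that replicates give broadly consistent counts, and export the lists for each carbon source with the settings recorded.

I see no need for a series of wider searches. There should be few heavily miscleaved peptides to rescue, so extra candidates would mostly cost time and could slightly reduce sensitivity. I will queue the standard search this afternoon.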